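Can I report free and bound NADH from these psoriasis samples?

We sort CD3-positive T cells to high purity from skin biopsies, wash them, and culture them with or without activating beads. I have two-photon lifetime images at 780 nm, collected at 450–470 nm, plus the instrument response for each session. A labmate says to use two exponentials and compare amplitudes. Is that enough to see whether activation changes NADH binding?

Fit each cell's decay to a₁exp(−t/τ₁) + a₂exp(−t/τ₂), convolved with that session's instrument response, and read the short component as free NADH and the long one as bound. Your labmate is right.

That reading becomes doubtful in keratinocytes or intact epidermis. There, keratin adds blue fluorescence lasting about 1.5 ns, which hides in the long component and becomes much more prominent once excitation reaches about 780 nm. Although your samples began as skin, what you imaged was sorted, washed T cells. They have no keratin network, so you have no reason to reshoot or add keratin controls.

T cells have little cytoplasm, so pool pixels within each cell if counts are low, and check that the residuals are flat. Report a₁/a₂ together with τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂). Summarise both by patient, then make a paired comparison of cultures with and without beads. If activation raises a₁/a₂, the free share has grown, with the routine qualification that NADPH contributes to the signal too.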